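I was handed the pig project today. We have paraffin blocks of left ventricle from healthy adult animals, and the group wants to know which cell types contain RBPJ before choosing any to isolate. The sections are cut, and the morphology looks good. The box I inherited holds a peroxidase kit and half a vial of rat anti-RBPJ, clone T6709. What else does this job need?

I need a different antibody. T6709 appears to track Notch activation and leaves resting mouse heart nearly blank although RBPJ is present. In healthy pigs, I could wrongly call whole cell types negative. My question concerns presence, so I'll order a total-RBPJ antibody, such as Cell Signaling's rabbit D10A4, and confirm that it works in pig. The evidence is mostly from mice, and labs disagree, so I'll first run both clones on neighboring sections, with injured heart as the T6709 positive control. I'll draw the map from the total stain.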